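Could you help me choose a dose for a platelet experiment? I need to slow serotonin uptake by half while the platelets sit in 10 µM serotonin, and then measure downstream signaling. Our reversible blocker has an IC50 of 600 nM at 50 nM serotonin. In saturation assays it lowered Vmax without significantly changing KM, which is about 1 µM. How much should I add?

Most people would add 600 nM, reasoning that a steady KM means steady potency. That could block considerably more than half. Abundant serotonin leaves more transporters facing inward, and blockers preferring that conformation can gain roughly threefold in potency while their effect on KM disappears into fitting error.

First titrate your blocker in parallel at 0.05, 1 and 10 µM serotonin, using initial rates and your planned preincubation. Compare the IC50 values with their confidence intervals, and dose at the one obtained in 10 µM. Don't simply divide by three, because that figure rests on little evidence.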